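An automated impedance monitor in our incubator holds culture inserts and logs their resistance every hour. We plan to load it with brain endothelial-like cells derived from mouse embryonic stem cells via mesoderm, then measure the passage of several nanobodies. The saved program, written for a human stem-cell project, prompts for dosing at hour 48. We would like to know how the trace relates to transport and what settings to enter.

Current flows mainly between cells, so low resistance signals open junctions. Measured flux equals transport through cells plus junctional leak, and it reflects transport only once leak is small. In these mouse cells that takes about a week, so hour 48 is too early.

Coat with collagen IV/fibronectin, which roughly doubles resistance over laminin-511. Feed daily, maintaining 10 µM retinoic acid. Plot (resistance − blank) × area and dose when it flattens, around days 5–10. Expect roughly 350–400 Ω·cm², but trust your own plateau, since that figure comes from one line.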